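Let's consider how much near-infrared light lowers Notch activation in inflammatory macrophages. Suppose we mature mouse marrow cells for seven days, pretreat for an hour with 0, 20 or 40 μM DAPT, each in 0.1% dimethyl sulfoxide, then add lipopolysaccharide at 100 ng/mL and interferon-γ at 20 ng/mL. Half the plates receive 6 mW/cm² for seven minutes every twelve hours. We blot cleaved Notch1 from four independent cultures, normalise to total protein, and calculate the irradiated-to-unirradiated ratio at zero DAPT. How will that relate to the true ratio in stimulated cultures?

Cleaved Notch1 is released by γ-secretase when the receptor is activated, so its abundance is a reasonably direct measure of activation. DAPT blocks that cleavage, but our ratio uses only cultures without it. Both numerator and denominator therefore come from stimulated macrophages with working γ-secretase. The 20 and 40 μM groups separately help confirm that the band depends on cleavage.

We might ask whether the dimethyl sulfoxide makes these cultures unrepresentative, since it can dampen inflammatory signalling. Such effects mainly become appreciable at around 1% and above, whereas 0.1% is ordinarily well tolerated. It is also present in both irradiated and unirradiated plates, so any small proportional effect cancels. To distort the ratio, it would have to change the response to light itself substantially, which is unlikely at this concentration.

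Each exposure delivers 6 mW/cm² for 420 seconds, or about 2.5 J/cm². Normalising to total protein corrects for differences in loading without relying on a housekeeping protein that might change on stimulation. With bands in the linear range, we calculate a ratio for each of the four cultures and report their geometric mean and confidence interval.

Our measured ratio should match the true ratio in stimulated cultures, within ordinary biological and blotting variation. A value of 0.6, for example, would mean that the light lowers cleaved Notch1 by about 40% at the time of harvest.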